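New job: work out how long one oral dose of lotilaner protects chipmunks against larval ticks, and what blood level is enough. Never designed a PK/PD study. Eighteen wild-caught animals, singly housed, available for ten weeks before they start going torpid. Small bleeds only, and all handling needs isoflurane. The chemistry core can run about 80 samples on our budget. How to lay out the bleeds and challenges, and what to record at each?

I'd randomize six animals each to vehicle, 10 and 50 mg/kg, given with food. These doses are exploratory, so dose two animals first to check tolerance.

Challenge on days 7, 21, 35 and 56 with 30 larvae. Bleed treated animals on days 1 and 3 and under each challenge's anesthesia, giving 72 samples plus eight for blanks and repeats. Take about 50 µL, confirming assay volume beforehand. Run early samples promptly and advance challenges if levels fall quickly.

Record weight, exact times, torpor signs, and larvae attached, dead, replete and missing, collecting over water for five days. Score feeding success as replete larvae recovered per animal, and hold them through molting. Subtracting attached counts misses hidden feeders and can overstate protection.

Fit feeding success against log concentration, allowing for repeated measures. The level giving 90% reduction versus controls is your threshold, and time above it is your protection period.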